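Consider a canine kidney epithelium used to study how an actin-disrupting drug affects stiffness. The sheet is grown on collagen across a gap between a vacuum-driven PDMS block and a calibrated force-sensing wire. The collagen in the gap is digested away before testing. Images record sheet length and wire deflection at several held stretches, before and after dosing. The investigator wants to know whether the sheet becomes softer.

Most people would first compare steady force against strain, and here that is correct. Static readings fail when a PDMS membrane beneath the cells carries nearly all the load. Recoil time against a cell-free baseline may then reveal the tissue, although inconsistent results between laboratories make local validation necessary. This sheet spans the gap unsupported, so all the measured force passes through cells. Multiply wire deflection by its spring constant, plot force against strain, and compare slopes at matched strains and hold times. A drop beyond that in vehicle controls indicates softening.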